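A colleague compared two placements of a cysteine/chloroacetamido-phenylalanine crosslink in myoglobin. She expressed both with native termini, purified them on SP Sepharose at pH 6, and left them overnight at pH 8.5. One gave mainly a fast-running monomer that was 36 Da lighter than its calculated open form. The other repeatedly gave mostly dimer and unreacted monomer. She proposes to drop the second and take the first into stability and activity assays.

Her reading is sound. Dimers can unfairly condemn a placement when a protein bearing this electrophile has been His-tagged and purified on nickel, and such a result calls for an untagged retest. Her proteins had native termini and were purified by cation exchange, so that explanation is unavailable. Both also had time to close at pH 8.5. The poor result can reasonably be attributed to the second design itself. She should set it aside and proceed with melting temperature, heme retention and activity measurements on the first.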